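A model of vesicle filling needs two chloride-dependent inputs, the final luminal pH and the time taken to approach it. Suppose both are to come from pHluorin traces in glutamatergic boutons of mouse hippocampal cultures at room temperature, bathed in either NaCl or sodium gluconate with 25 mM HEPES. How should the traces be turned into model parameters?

After retrieval, normalised fluorescence approximately follows F(t) = P + (1 − P)exp(−t/τ), where P reflects final pH. If chloride alone set P, it would survive changes of buffer and substitute. Yet P is positive in gluconate with 25 mM HEPES and vanishes with 5 mM HEPES or with methanesulfonate. Gluconate's buffering, permeability or action on the glutamate transporter could each explain the difference. Subtracting a HEPES-matched chloride trace, whose P is zero, corrects nothing. Therefore fit gluconate in 5 mM and methanesulfonate in 25 mM HEPES against matched controls, and let low chloride lengthen τ while leaving final pH unchanged.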